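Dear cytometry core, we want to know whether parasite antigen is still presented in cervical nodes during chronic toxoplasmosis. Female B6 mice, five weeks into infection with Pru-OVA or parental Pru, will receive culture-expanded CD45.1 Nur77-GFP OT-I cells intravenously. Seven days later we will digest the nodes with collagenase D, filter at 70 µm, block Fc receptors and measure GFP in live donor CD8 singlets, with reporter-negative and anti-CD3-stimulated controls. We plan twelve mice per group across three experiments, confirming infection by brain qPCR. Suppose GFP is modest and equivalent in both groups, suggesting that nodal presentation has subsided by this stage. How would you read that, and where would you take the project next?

The reading depends on whether these donor cells would still be in the node, and still bright, if antigen were present. Nur77-GFP reports recent TCR engagement and fades over a few days, so your measurement mostly covers the end of the week, and only in cells that remain there.

Some worries seem minor. GFP induced during expansion should largely have decayed by day seven, although a remainder could contribute to the modest signal. Inflammatory cytokines drive this reporter poorly, and parental infection is a reasonable control for them. A brief collagenase digestion leaves little time for new GFP to mature.

The larger concern is that you may recover differently selected cells from the two groups. Expanded OT-I cells, particularly those grown in IL-2, often lose CD62L and CCR7 and enter nodes poorly. In Pru-OVA mice, those that do meet antigen may divide and leave for the brain, die on restimulation or become less responsive. Parental mice impose no such antigen-driven selection. You could therefore be comparing unengaged leftovers in one group with resting cells in the other, and see equal GFP despite continuing presentation. Anti-CD3 shows that the reporter can respond to a strong stimulus, but not that these cells reach and detect sparse antigen. Likewise, brain qPCR confirms infection without confirming nodal OVA.

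I would read the result as inconclusive, and I am fairly confident that it risks a false negative. Before redirecting the project, I would make two changes. First, transfer naive, division-dye-labelled reporter OT-I cells at week five, reading GFP at roughly one day and division at three days. Second, include acutely infected Pru-OVA recipients to show that the assay detects parasite-derived antigen in these nodes. If they respond while chronic recipients match parental controls, declining presentation of OVA becomes a credible reading, though other parasite antigens could behave differently.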